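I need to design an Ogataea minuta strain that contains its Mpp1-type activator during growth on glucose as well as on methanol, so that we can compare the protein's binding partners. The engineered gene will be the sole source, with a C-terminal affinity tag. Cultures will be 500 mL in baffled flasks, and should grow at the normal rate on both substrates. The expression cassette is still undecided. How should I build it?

One cassette has to serve two conditions in which natural demand may be very different. A constant promoter can exceed an inducible gene's resting level by a wide margin and still miss its induced level. The same strain is then an overproducer in one medium and a partial mutant in the other.

GAP would be my natural pick for expression on glucose. On methanol, though, it may provide too little activator to induce alcohol oxidase and dihydroxyacetone synthase properly. I would be comparing healthy cells with struggling ones, and attributing every lost partner to the carbon source.

I can't assume the size of any defect in O. minuta. I do know that one GAP-driven copy is insufficient in Komagataella phaffii, which grows slowly on methanol, and in Candida boidinii, which fails to grow. More copies can recover growth without recovering sensitivity to methanol concentration.

So I'll treat copy number as an experiment, building one, two and three verified GAP-driven copies plus a native-promoter control. I'll measure activator and target transcripts at zero, one, two, three and four hours, all calibrated to the glucose-grown control. Growth and supernatant formaldehyde will be followed for several days. I'll keep the smallest dosage that matches the control on both, and if none does, use the native-promoter strain for the methanol samples.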